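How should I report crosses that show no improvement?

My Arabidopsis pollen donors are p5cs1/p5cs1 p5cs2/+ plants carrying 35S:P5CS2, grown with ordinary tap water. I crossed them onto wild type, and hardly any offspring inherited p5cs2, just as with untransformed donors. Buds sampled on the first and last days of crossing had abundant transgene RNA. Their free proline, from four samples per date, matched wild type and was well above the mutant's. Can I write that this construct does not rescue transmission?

Low transmission arises when pollen lacking both P5CS genes gets too little proline to develop and function. With a 35S construct, that can happen because expression shuts down around flowering, or because the flower makes proline that does not adequately reach the grains.

In the first case, floral proline sinks to the mutant level and the crosses are uninformative. You would then repeat them with 100 mM NaCl twice weekly from the start of flowering, alongside salted controls. Your buds, however, had abundant transcript and wild-type proline at both ends of the crossing period. There is nothing for salt to restore, so go ahead with your conclusion.

For each line, divide the number of offspring carrying p5cs2 by the number genotyped, and give an exact binomial confidence interval. Show the untransformed donors alongside, and note that full rescue predicts 50%.

Keep the claim specific to this construct. Whole-bud proline does not reveal what the pollen received, and a statement about every surrounding tissue would also need a tapetum driver.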